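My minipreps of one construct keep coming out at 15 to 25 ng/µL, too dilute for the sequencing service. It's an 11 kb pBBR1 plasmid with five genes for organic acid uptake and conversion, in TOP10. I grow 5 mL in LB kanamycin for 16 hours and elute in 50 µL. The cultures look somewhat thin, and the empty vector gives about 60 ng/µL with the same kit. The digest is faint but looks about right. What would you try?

That's an ordinary yield for a large pBBR1 plasmid, given its modest copy number, so I'd simply use more cells and elute in less.

- Grow 10 to 20 mL from a fresh colony in a well-aerated flask, double the resuspension, lysis and neutralisation buffers, and load it all onto one column.
- Elute with 30 µL of buffer at 60 °C, wait five minutes, then pass the eluate through again.
- To submit today, pool your existing preps and concentrate them into 15 µL with beads or ethanol precipitation. Measure by Qubit, since NanoDrop overreads dilute preps.

The thin cultures probably reflect mild burden. If growth worsens or colony sizes vary, try 30 °C. Ask for whole-plasmid sequencing to cover all five genes, and fall back on a low-copy midiprep if you're still short.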